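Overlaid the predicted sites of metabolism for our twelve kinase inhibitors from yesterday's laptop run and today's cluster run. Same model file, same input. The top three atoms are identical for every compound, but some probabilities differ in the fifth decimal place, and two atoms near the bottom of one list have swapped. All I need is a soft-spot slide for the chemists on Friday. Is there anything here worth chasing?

No, there's nothing worth chasing. Differences in the fifth decimal place are what you'd expect from floating-point arithmetic on different hardware or library builds, and the two atoms that swapped will have been virtually tied. Your top three agree for all twelve compounds, so use either run.

For the slide:

- Show the structures aligned on any common core, with the top three atoms highlighted and ranked.
- Leave off the probabilities or round them to one or two decimals, and mark symmetry-equivalent atoms as one site.
- Label the sites as predicted, and flag any that met ID has confirmed.

It's worth telling the chemists that the ranking shows where metabolism is likely, rather than how fast it will be, and that blocking one site may shift it to the next. If the model covers only P450s, mention that aldehyde oxidase isn't included, since it often matters for the azaheterocycles in kinase inhibitors.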